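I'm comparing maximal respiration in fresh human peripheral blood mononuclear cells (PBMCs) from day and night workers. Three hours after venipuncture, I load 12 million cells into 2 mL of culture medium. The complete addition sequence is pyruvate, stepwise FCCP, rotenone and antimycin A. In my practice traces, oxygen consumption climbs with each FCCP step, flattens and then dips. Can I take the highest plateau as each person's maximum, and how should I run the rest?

Traces like these arise because FCCP carries protons across the inner mitochondrial membrane, freeing electron transfer from the pace of ATP synthesis. Respiration rises until uncoupling is complete, and further FCCP inhibits it.

Picking a titration's highest point does mislead when the reagent is digitonin and PBMCs are being permeabilized with succinate and ADP present. That peak represents too much detergent, which later holds uncoupled respiration below the ADP-stimulated rate. The dose then has to come from full runs in which both rates are high and similar. Your sequence contains no detergent, however. The cells are intact, so there is no permeabilization to calibrate, and the highest FCCP plateau is the right reading.

Proceed as follows.

1. Keep the three-hour interval and the isolation procedure identical for both groups, and record cell count and viability.
2. Calibrate the oxygen sensor in your medium at 37 °C and apply the instrument's background correction.
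3. Load the cells at your present 6 million/mL, which is dense enough. Add pyruvate and record steady routine respiration.
4. Inject FCCP in small increments, letting the signal settle each time. Continue until another addition produces no gain or a slight decline. Do this for every sample, because the amount needed varies, and keep oxygen from running low.
5. Mark the highest stable stretch. If the signal jumps and then collapses without settling, repeat with finer increments.
6. Add rotenone and antimycin A, and record the remaining oxygen consumption.
7. Subtract that remainder from the marked rate, then normalize to cell number. For flux expressed per mL, divide by 6 to obtain flux per million cells.

Compare those values between day and night workers, describing them as maximal uncoupled respiration of intact cells in your medium.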